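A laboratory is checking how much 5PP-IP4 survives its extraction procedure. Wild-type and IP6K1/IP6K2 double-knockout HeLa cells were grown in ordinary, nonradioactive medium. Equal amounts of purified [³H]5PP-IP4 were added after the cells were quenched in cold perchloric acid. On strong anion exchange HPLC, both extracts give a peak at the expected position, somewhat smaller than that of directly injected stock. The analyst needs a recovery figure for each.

Use the entire background-corrected peak and calculate recovery in the ordinary way.

A peak at this position needs more care when cells have been metabolically labeled with [³H]inositol. In those samples, an unidentified labeled species appears to co-elute with 5PP-IP4 and remains after complete IP6K loss. An earlier minor IP5 peak can also rise in the knockout and obscure the change if the two are pooled.

These cells grew without radiolabel, so none of their own inositol phosphates registers in the counter. All the tritium came from the purified spike, added after acid had stopped metabolism. The peak in the knockout is simply recovered tracer, and subtracting it from wild type would cancel the very signal being measured.

1. Inject a known amount of the same tracer stock on the same gradient to define the retention window and reference counts.
2. Count sample and reference fractions with the same scintillant and settings, correcting for any difference in counting efficiency.
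3. Sum the fractions across each peak and subtract counter background for that number of fractions.
4. Divide each sample's net counts by the proportion of its extract that was injected.
5. Scale the reference peak to the amount of tracer originally added to each sample.
6. Calculate percentage recovery as 100 times the corrected sample counts divided by the scaled reference counts.
7. Repeat with independent extractions, and report the mean and spread for each genotype.

If recovery is poor, look for routine handling losses. Count the discarded pellets and tube rinses, and inspect the trace for earlier peaks that would suggest hydrolysis. Pyrophosphates are vulnerable to prolonged exposure to acid, particularly when warm, so keep extracts cold and neutralize them promptly. Similar recovery from both genotypes is reasonable and says nothing about whether the gene editing worked.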